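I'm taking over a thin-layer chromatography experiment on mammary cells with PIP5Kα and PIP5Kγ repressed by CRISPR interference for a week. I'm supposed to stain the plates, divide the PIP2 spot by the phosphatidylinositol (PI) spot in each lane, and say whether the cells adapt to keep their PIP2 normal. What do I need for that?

I need evidence that PI holds still, since matching losses per cell would look like adaptation. Double knockdown lowers measured PI in MCF10A cells, and ours could follow suit. That drop might reflect less PI per cell or fewer cells per dish.

I'll compare PI, corrected only against a spiked recovery standard, across three matched experiments. If the confidence interval excludes a shift that changes my answer, the ratio stays. If not, and protein normalization proves too noisy, I'll write "undetermined" and titrate two inhibitors for 30 minutes against vehicle, checking PI again.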